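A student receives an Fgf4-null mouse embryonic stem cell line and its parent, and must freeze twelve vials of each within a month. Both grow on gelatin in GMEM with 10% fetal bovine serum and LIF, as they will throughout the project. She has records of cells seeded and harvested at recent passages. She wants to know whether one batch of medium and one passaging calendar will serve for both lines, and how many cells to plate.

**1. The usual approach is to grow a knockout just like its parent. Why can that fail for Fgf4-null cells?**

It assumes that losing the gene has no effect on growth. During long-term culture in serum-free N2B27 with 2i+LIF, Fgf4-null cells can proliferate far more slowly than their parent, even though 2i already inhibits MEK downstream of FGF4. A laboratory using that medium should maintain the mutant on fibronectin in 2i+LIF with 10% fetal bovine serum, and withdraw the serum at least one day before experiments. This advice rests on practical experience in one parental background, and the mechanism is unknown.

**2. Does this student need to change her culture conditions?**

She does not. Her medium already contains 10% serum and will do so for the whole project, so the cells never face prolonged serum-free culture. The slowdown in serum-free 2i+LIF is no evidence of a defect in conventional serum+LIF. She can use one batch of medium, keep her gelatin plates and put both lines on one calendar. Freezing stocks does not call for serum withdrawal either.

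**3. How should she carry out the expansion?**

She first divides cells harvested by cells seeded to get each line's recent fold expansion per passage, F. If she wants a doubling time, it is t × ln(2)/ln(F), where t is the passage interval. She then feeds and passages as usual, splitting no more thinly than 1:F.

Next she sets her target, N, which is twelve million cells per line at one million per vial. With k passages remaining, she seeds at least N/F^k. If F were 8 and two passages remained, that would be 187,500 cells, plus a margin for handling losses. She keeps up her routine counts and freezes both lines while they are actively growing.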